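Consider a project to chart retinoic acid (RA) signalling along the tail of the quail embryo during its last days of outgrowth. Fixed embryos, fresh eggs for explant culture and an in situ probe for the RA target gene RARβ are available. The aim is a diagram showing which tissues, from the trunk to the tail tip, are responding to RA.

The usual practice is to score faint RARβ as inactivity, but this can miss real signalling. In the late chick tailbud, RARβ is weak, whereas another target, Crabp2, stains clearly and usually declines when RA signalling is blocked. That mismatch is not established for quail, so test the tail itself. Culture matched explants with vehicle or with antagonists of the RAR and RXR receptors, then stain them together for Crabp2. Wherever blockade reduces the stain, mark the region as RA-active on the diagram, however pale its RARβ.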